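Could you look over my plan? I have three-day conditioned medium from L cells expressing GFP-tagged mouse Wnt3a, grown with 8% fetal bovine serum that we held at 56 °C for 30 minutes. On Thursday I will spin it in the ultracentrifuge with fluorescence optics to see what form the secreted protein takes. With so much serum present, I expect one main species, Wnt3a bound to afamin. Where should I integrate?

Integrate the whole distribution, because most of your Wnt3a will probably be in high-molecular-weight assemblies. Heating serum to 56 °C impairs formation of the afamin complex, so expect a weak 7 S peak. Even intact serum leaves about half the signal in assemblies.

Condition fresh media with unheated serum, heated serum from that lot, and heated serum plus purified afamin. Compare area fractions near 7 S and from the 9.6 S peak upward. Afamin should restore the former. Keep the assemblies in your analysis, since they appear active and Wnt-binding proteins can dissociate them.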